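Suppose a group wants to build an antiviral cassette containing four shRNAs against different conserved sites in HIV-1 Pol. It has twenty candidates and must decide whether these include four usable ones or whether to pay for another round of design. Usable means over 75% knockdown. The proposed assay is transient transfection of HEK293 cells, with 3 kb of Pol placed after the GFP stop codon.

The decision rests on a count of passes, so begin with how a pass arises. Let G be green fluorescence at 48 hours by flow cytometry, and R the signal from an untargeted red reporter. Percentage knockdown is

K = 100 × [1 − (G/R with hairpin) ÷ (G/R with empty vector)].

K depends on the reporter as well as the hairpin. In this system, most Pol hairpins score lower on a 1.5–3 kb insert than on a fragment of about 500 bp. Write this as K(long) = K(short) − d, where d averages roughly 15 points.

Dividing by R corrects for delivery, and dividing by the empty-vector ratio corrects for baseline brightness. Neither removes d, which is a difference in how far the hairpin lowers the signal.

Passing on the long reporter therefore requires K(short) to exceed 75 + d. With an average gap, the group would in effect be demanding about 90%. It could count fewer than four passes and pay for new designs while already owning enough good hairpins. Adding 15 to every score is no solution, because d varies and some hairpins are weak on either reporter. K(short) has to be measured, which gives the procedure.

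1. Map the twenty sites and cover them with fragments of 425–650 bp.
2. Clone each fragment into its own reporter, directly after the GFP stop codon.
3. Test every hairpin on the fragment containing its site, using that reporter's own empty-vector control to calculate K.
4. Shortlist those above 75% with R close to the control value.
5. Confirm them against the native transcript. Short-reporter results broadly track native suppression, but individual hairpins can depart from it.

The group should build the cassette if four hairpins at distinct sites survive, and commission more designs only if this count falls short.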